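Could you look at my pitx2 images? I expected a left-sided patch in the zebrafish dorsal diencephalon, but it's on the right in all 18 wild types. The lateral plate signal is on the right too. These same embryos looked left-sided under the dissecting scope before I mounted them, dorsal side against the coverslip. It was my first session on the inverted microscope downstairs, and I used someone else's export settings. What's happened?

I can't see the images here, but they have almost certainly been mirrored. The same embryos were left-sided under the dissecting scope, and all 18 switched in both tissues, so the change came from imaging.

The likeliest source is the inverted microscope's light path or camera setting, followed by a flip in the borrowed export settings. With the dorsal side against the coverslip and facing the objective, you still have a dorsal view, but the optics can deliver it reversed. If the dorsal side actually faced up, away from the objective, you imaged through the ventral side, which also swaps left and right.

Open a raw file beside its export. If they differ, it's the export. If they match, write an F on a coverslip and image it with the ink facing the objective, using the same settings. A mirrored F implicates the microscope or camera, while a normal or merely rotated F points to how the slide was placed.

Once you know, flip copies of all the images identically, keep the originals and record the correction. There's no need to repeat the in situ. Tell whoever looks after the microscope, too, since a mirror image goes unnoticed in most samples.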